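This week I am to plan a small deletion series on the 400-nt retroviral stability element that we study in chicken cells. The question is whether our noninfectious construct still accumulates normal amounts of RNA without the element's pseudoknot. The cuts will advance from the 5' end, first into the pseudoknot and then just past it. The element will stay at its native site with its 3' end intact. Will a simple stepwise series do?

These cuts all come from the 5' side, and that decides the design. The trouble with this element lies at its other end, where several successive truncations depress RNA and deeper ones, taking away a whole hairpin, bring it back. If I were mapping there, I would have to push on through failures to avoid calling dispensable RNA essential.

My series leaves that end alone. At the native site, the element stays active with part of the pseudoknot remaining, and the pseudoknot as a whole is dispensable. There is no run of misleading failures to get past over this stretch, so ordinary trimming answers the question.

First, I will mark the pseudoknot on our plasmid map and choose one endpoint within it and another immediately after it. I will preserve the stop codon and everything on the 3' side, and sequence the clones to verify that.

Second, I will transfect both deletions in replicate, together with the untrimmed element and a version with no element. Those two show what protected and unprotected RNA look like in my hands.

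Third, I will normalize each RNA signal to a cotransfected standard and express it as a fraction of the untrimmed value. That keeps uneven transfection from passing for an effect on stability.

Fourth, I will read each construct at face value. A level close to the untrimmed control and clearly above the empty one means that the deleted portion is not needed here. The shorter active construct gives the furthest 5' trim I have tested.

Finally, I will state in the write-up that the answer applies to the native position, which is the only one we plan to use.

I am going ahead with the two planned deletions and the two controls, with no extra cuts.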